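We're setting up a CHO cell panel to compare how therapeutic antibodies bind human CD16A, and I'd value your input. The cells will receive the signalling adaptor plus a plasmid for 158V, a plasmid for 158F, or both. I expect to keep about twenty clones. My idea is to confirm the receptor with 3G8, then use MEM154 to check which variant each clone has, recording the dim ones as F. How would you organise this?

I would base the assignments on sequence. MEM154 distinguishes genotypes on fresh human NK cells, yet plasmid-transfected NK-92 cells stain weakly with it even when they make V, and they separate poorly from F. Low receptor abundance is the suspected cause. Its reliability in CHO cells is unsettled, so a dim clone cannot yet be called F.

1. Sequence the constructs across residue 158, numbered 176 when the leader is included. To check the identity of an individual clone, sequence its cDNA.
2. For clones given both plasmids, sequence the cDNA deeply and count reads for each variant, since the two may be expressed unequally.
3. Include samples of known genotype, a no-template control and a no-reverse-transcriptase control. Proceed when the known samples read correctly and both negative controls are clean.
4. Establish surface expression with 3G8, because sequencing cannot show it. This antibody detects both variants. It favours V, but its intensity won't identify the variant.
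5. If you still want a flow assay, stain sequence-verified V and F CHO clones with titrated MEM154, 3G8 and isotype controls. Compare them at similar 3G8 signal, and repeat on separate days. Donor cells cannot substitute for controls in your own host.

Is that comparison sure to give you a working flow assay? No, it isn't. Neither matching the 3G8 signal nor taking a MEM154-to-3G8 ratio has been shown to permit typing, and the same goes for raising expression or using a brighter fluorophore. Your control clones are how you find out.

If they separate reproducibly, use MEM154 for single-variant CHO clones at that expression level. If they overlap, if you lack the controls, or if a clone may contain both variants, ignore weak staining and assign the clone by sequence.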